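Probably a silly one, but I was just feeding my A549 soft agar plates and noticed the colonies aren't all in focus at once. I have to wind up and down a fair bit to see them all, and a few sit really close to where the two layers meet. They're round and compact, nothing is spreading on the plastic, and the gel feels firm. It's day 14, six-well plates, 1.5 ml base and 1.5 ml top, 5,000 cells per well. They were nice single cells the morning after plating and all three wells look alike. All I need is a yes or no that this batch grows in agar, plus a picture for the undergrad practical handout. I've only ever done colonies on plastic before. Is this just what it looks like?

Yes, that is just what it looks like, and your batch grows in agar. The top layer is about 1.5 mm deep, much more than the microscope can hold in focus, and each colony grows wherever its cell was trapped. Some cells sink before the gel sets, which explains those near the boundary.

For the handout picture:

- Use the 4× objective and close the condenser diaphragm a little to bring more colonies into focus. Pick a plane with several sharp ones and add a scale bar.
- Remove the feeding medium gently and take off the lid to avoid glare and condensation, once you no longer need the plate sterile.
- For a whole-well view, stain with 0.5 ml of 0.005% crystal violet for an hour or so, rinse gently with water and photograph on a light box. The usual 0.5% stain for plastic would turn the whole gel dark.

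You can photograph today, or give them another week if you want dots that are easier to see by eye.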